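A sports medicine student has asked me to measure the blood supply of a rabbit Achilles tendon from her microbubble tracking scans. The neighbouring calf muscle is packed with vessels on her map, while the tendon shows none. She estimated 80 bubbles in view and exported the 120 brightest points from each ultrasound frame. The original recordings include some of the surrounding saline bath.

I cannot call this tendon bloodless yet. Keeping only 120 points can erase a faint bed despite exceeding her estimate, probably because clutter and noise outrank dim bubbles. I will lift that restriction, change nothing else, and compare tendon with saline. Coherent vessels above that background would mean the export hid them.

That picture will contain false points too, so it serves only as a diagnosis. To measure, I will correct motion, filter out tissue and subtract the saline's intensity standard deviation, if its noise is representative, before localizing without the restriction and tracking.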